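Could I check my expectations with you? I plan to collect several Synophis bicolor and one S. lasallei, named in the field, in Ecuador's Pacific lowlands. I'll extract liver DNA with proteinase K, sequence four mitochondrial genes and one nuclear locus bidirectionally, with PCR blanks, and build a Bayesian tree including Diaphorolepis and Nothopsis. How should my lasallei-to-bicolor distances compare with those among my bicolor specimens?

Let's start with the map. Synophis lasallei is known from the Amazonian side of the Andes, while we're collecting in the Pacific lowlands, where bicolor belongs. These snakes look alike and are separated by details such as scale rows and keeling. We therefore have either a population across a mountain barrier several kilometres high or a mistaken field name. The mistake is much likelier, and it would take out our entire lasallei sample. Clean blanks and bidirectional reads cannot detect it.

Now let's set the distances side by side. As rough figures for mitochondrial protein-coding genes, nearby conspecifics differ by 0 to 2%, and distinct snake species by 5 to 10% or more. Per 1,000 bases, that is up to 20 differences against 50 to 100, so we have ample resolution. The slower nuclear locus may barely differ either way.

We should expect the "lasallei" to fall among our bicolor, at distances about the same as those among the bicolor themselves. That would not show that the two species are one. If it is divergent, we should first suspect another western Synophis lineage. Let's keep the voucher, check its scalation against the descriptions, and add verified Amazonian-slope lasallei for the real comparison.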